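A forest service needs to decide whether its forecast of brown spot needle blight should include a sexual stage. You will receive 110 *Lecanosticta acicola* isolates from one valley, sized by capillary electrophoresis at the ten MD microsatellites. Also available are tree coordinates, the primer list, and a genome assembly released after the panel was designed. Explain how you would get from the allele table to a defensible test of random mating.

Model answer: The markers were chosen before their locations could be known, so the number of assays need not equal the number of independent observations. Any method that builds its null distribution by rearranging variables separately will treat a structural tie between them as evidence against the null.

In this case the method is the permutation test of r̄d, and the tie would be physical overlap, which keeps alleles together through sexual reproduction. The error runs toward apparent clonality, so the forecast might omit a sexual stage that exists.

I would therefore begin by aligning the primers to the assembly. For this panel, MD11 is known to map inside MD1, while MD6 and MD10 share 66 nucleotides, giving a maximum of eight independent loci. I would retain the more reliably scored marker of each pair along with the other six. From these I would define genotypes, verify that the accumulation curve flattens, and clone-correct. I would run `ia` with 999 permutations on both full and corrected data, base the advice on the latter, and check that it holds when each retained marker is exchanged for its partner.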